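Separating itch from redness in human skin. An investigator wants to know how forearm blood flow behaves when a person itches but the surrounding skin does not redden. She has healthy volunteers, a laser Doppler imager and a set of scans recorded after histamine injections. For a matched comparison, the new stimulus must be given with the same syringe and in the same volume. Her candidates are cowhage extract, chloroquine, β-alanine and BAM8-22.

The customary choice is cowhage, known for itch without flare, but that reputation belongs to its spicules. Injected extract dilates vessels over roughly ten times the area, apparently because it reaches deeper mechano-insensitive C-fibres. Injected chloroquine also produces flare, with pain and little itch. A non-histaminergic agent is therefore not necessarily free of flare.

The suitable injectables are β-alanine, at 8.9 mg/mL, and BAM8-22, at only 0.04 mg/mL, which mainly excite mechanosensitive fibres. BAM8-22 can release mast-cell histamine, yet at this dose any redness generally stays local.

Each is dissolved in synthetic interstitial fluid at pH 7.4, and 50 µL is given intracutaneously, with at least 10 minutes between sites. Images are acquired at baseline, 1.5 minutes and 3.5 minutes, while itch and pain are scored every 10 seconds for 6 minutes. Flare area is the larger count of pixels above baseline noise multiplied by pixel area. A working boundary of about 1 cm² is checked against vehicle and histamine sites. Because the supporting evidence is modest, each preparation should be piloted before its images are labelled.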